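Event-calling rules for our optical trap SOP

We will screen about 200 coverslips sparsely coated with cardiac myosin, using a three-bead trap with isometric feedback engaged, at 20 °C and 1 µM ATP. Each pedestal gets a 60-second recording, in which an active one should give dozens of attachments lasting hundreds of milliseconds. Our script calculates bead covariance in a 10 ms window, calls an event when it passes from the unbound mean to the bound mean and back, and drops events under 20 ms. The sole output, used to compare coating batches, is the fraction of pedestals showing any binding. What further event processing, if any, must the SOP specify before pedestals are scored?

Start from what would put a pedestal in the wrong category. Either an active one must lose every event, or an inactive one must gain a convincing false event. Errors in exactly when an attachment begins or ends cannot change its score.

Consider the losses first. At 1 µM ATP, attachments last hundreds of milliseconds, much longer than either the 10 ms window or the 20 ms cutoff. With a mean lifetime of 300 ms, for example, the cutoff removes about 6% of them. An active pedestal offers dozens, so losing them all is essentially impossible. Splitting one attachment in two, or merging neighbours, also leaves the answer unchanged.

False events deserve more thought, because a minute contains about 6,000 separate windows. However, your script demands more than a brief threshold crossing. Covariance must travel all the way to the bound mean and back, and the event must last at least 20 ms. Bead motion relaxes much faster than that, so with distinguishable bound and unbound levels, thermal noise should rarely qualify. A filament that sticks permanently never completes the return.

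Feedback is shared by every recording, so any harm it did would be hidden in a comparison of batches. It changes the load on myosin, and with it the attachment lifetime and the shape of the transitions. That would matter if you reported forces or kinetics, but attachment still reduces the coupling between the beads, and these long events remain visible. Likewise, a denser batch may produce overlapping attachments, yet those pedestals still correctly count as active.

The SOP needs no further event processing. Score the pedestals with the existing rules and compare the fractions showing binding. You can be confident in this, because finer timing or missed-event corrections would not change these yes-or-no calls.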